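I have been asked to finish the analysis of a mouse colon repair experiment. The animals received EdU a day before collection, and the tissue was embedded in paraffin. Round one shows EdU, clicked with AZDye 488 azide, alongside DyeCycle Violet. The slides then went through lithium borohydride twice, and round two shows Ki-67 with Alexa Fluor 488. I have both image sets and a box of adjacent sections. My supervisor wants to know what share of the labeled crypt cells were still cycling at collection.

A quick overlay would tell me that nearly all of them were, whatever actually happened in the crypts. Both rounds used the green channel. Borohydride bleaches Alexa Fluor 488 on antibodies, but EdU clicked with AZDye 488 stays bright in paraffin sections even after two treatments. My second image is therefore Ki-67 plus EdU, and every labeled nucleus brings its own apparent Ki-67.

These double positives support neither continued cycling nor exit. Green signal in EdU-negative nuclei only tells me that the antibody worked. I need the spare sections, and I will proceed as follows.

1. I will click for 30 minutes in PBS with 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid, then image EdU and DNA. From then on, green belongs to EdU.
2. After any bleach, using 1 mg/mL lithium borohydride for 15 minutes, I will image at the next round's settings before adding antibody. With matched settings, the residual fraction is (post-bleach intensity − background) / (pre-bleach intensity − background).
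3. I will detect Ki-67 in far red. This is the change that makes the question answerable.
4. I will align the rounds on DyeCycle Violet, which also persists. Neither it nor EdU needs restaining.
5. I will take a neighboring section through everything except the Ki-67 antibody. The share of its EdU-positive nuclei above my Ki-67 threshold estimates the false-positive rate.
6. I will divide the new double-positive count by all EdU-positive nuclei for each mouse.

If green is our only option for Ki-67, I will image it first on a fresh section, bleach, verify that it is gone, and click last. Earlier borohydride does not noticeably harm the click.

The evidence for persistence is qualitative, so I have no established correction factor to apply to the old images. I will report their overlap as uninterpretable.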